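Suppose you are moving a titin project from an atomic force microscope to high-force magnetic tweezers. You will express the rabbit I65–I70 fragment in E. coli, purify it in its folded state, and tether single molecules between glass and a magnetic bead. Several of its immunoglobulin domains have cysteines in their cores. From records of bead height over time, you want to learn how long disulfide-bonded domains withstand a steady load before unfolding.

**1. Would the customary incubation in hydrogen peroxide give you the sample you need?**

No. The buried cysteines of folded I65–I70 form few disulfides in peroxide alone, even over three days, and two weeks of cold storage does not make up the difference. You would mostly be timing reduced domains. The fold might exclude peroxide, or the hydrophobic core might leave the thiols unreactive, but neither account is established. Changing instruments does not help, since the shortfall arises in the tube before anything is tethered.

**2. How should you prepare the fragment?**

The essential change is to include copper and work at room temperature. Take affinity-purified protein, keeping reductants and chelators such as EDTA out of the buffer as a precaution. Add 1 mM CuCl₂ and 0.3% hydrogen peroxide and leave it overnight. Copper and warmth together raise the yield, though how much each contributes is unclear. A construct made only of I69 oxidizes more easily and should be incubated at 4 °C.

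If your tether needs free terminal cysteines, follow with 20 mM TCEP for 30–60 minutes on ice. The I69 bond survives this, but some bonds in other domains may be lost, so omit the step for other attachments. Remove the reagents by size exclusion. Copper with peroxide can damage protein, so check intact mass and aggregation, and confirm that any attachment tags still bind.

**3. How will you recognize the domains you want to time?**

A disulfide keeps part of the chain from extending and therefore shortens the unfolding step. For I69, the step is about 6 nm with the bond and 26 nm without it. Estimate the shortened fraction at about 170 pN, holding long enough for reduced domains to open too. Leave out delayed steps from disulfide rearrangement, which fall near 4 and 17 nm for I69. Expect most domains to be oxidized and some to remain reduced, and use the shortened unfolding steps for your lifetime analysis.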